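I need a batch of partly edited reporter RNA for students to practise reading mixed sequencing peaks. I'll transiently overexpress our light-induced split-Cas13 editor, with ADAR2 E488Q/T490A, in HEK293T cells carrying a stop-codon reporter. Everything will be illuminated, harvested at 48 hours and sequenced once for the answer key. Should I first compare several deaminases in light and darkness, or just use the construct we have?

An abundant enzyme behind a switch does invite caution, because a supposedly silenced component can retain enough activity to spoil a baseline. Overexpressed "uncoupled" adrenaline receptors, for instance, still signal, probably because cells amplify what little function survives. In your editor, hyperactive deaminase repairs the reporter even without a guide, causing most of the dark background, and E488Q/T490A raises that leak along with induced editing.

But this misleads only when someone relies on an off state or credits the editing to light. Your students need edited molecules, and those give the same peak however the enzyme found them. Use the construct you have. Illuminate, harvest and sequence the RT-PCR product, then calculate the key as the guanosine peak divided by the summed adenosine and guanosine peaks.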